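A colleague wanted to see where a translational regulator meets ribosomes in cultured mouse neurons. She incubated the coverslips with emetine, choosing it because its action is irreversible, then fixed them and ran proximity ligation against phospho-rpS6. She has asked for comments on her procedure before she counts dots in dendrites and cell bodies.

Repeat the pretreatment before counting. Irreversibly stalled ribosomes can still lose their regulators. Emetine, like an hour of cycloheximide at 200 µg/ml, can reduce dots while raising eIF2α phosphorylation, a sign of arrested initiation. Try cycloheximide at 100 µg/ml for 15 minutes at 37 °C beside vehicle, and fix promptly. Subtract knockdown background from both counts, and keep the drug only if they roughly match and blots show no rise in phosphorylated over total eIF2α. Otherwise, reduce or omit it. This guidance comes from one protein in HeLa cells, so neurons need that check.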